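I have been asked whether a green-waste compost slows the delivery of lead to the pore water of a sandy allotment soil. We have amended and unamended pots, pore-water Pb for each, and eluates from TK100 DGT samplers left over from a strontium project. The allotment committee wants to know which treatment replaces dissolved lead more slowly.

I need to redeploy with Chelex before ranking anything. TK100 gives off protons as it binds cations, which probably frees sorbed Pb, so it can read roughly three to ten times higher. Weakly buffered soil seems most vulnerable. If compost improves buffering, a smaller artefact could pass for successful treatment.

For each pot, I will divide the Chelex DGT concentration by pore-water Pb and compare these ratios, with lower values meaning weaker resupply. The existing numbers are only upper bounds. Our spare TK100 can go to Sr and isotope work.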